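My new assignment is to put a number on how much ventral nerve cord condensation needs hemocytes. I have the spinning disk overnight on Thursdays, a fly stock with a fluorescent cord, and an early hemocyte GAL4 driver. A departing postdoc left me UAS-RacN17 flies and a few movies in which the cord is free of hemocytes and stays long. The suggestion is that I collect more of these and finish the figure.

Above all, I must get rid of the hemocytes themselves. With RacN17 they sit in the head and keep producing collagen IV, and the accompanying gut herniation and cord distortion make the requirement look bigger than it is. More movies would only make an inflated answer more precise.

I'll cross the driver to UAS-hid, making sure my cord marker doesn't rely on GAL4 and that siblings are identifiable. Killing isn't guaranteed, so I'll count remaining hemocytes, head included, at stages 13–14 and afterward. If any linger, I'll boost expression or switch to a serpent mutant that makes none.

Each Thursday I'll image every few minutes for twelve hours from stage 15, tracking the tail through both phases against same-age siblings. Herniated or kinked embryos get tallied and analyzed apart. With S as the fraction of starting length lost, my number is 1 − S(depleted)/S(control), and it reflects all hemocyte functions.

I expect reduced shortening, where trapping nearly abolishes it. That expectation rests on few embryos, so I'll mount some RacN17 ones alongside to check.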